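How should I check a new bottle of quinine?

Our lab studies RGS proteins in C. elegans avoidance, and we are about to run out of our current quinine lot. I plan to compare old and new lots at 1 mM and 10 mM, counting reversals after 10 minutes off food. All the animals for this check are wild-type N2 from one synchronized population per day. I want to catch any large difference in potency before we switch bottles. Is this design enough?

Best answer: Yes. One waiting time becomes a problem when you compare genotypes that respond to food deprivation on different schedules. RGS single and double mutants, for instance, go from looking defective to looking hypersensitive at different times, so comparing them takes an hour or more of time points alongside wild type. Your check uses only N2. Both lots meet the same genotype in the same feeding state, so your fixed wait is fine.

1. Check that both bottles contain the same salt and hydrate. Prepare 1 mM and 10 mM solutions from each with one batch of buffer.
2. Have a colleague code the four tubes and a buffer control.
3. Divide each day's worms randomly among the five solutions. Space out their transfers to unseeded plates so that every group is tested close to 10 minutes. Wild-type avoidance declines off food, so a lot that always went last could look weaker.
4. Test the solutions in random order. Put one drop in front of each advancing worm, and record whether it reverses within four seconds of touching it.
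5. Collect at least 40 worms per solution over three days. That gives precision of only about 20 percentage points, so decide beforehand what difference you can tolerate and increase the number accordingly.
6. Confirm that buffer rarely triggers reversal and that the old lot performs as usual.
7. At each dose, calculate the fraction responding to the new lot minus the fraction responding to the old, with a confidence interval.

Accept the bottle if both intervals fall inside your tolerance. If they are too wide to decide, score more worms at the same wait. Record the lot numbers, doses and time off food with the result.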